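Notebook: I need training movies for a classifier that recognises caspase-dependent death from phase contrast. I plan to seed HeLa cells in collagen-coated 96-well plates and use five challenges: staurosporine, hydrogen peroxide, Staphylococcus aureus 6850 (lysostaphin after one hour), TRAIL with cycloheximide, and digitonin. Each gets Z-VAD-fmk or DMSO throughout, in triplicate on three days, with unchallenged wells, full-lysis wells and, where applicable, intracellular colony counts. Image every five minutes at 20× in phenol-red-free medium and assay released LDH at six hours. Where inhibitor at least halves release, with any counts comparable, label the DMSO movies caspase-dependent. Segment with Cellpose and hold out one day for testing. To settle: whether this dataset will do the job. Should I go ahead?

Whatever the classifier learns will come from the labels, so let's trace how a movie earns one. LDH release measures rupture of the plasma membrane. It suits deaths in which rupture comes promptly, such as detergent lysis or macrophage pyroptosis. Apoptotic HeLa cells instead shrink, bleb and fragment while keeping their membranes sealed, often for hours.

Staurosporine and TRAIL may thus give weak signals at six hours, but we would see that against the unchallenged wells. A false positive would be harder to notice. Could Z-VAD halve release without acting through caspases?

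Its fluoromethyl ketone also reacts with papain-like cysteine proteases, and one challenge brings its own. S. aureus secretes staphopain A, a protease of that family which helps intracellular bacteria kill epithelial cells. A cell-permeant inhibitor present throughout could reach it and protect the cells by disarming the bacterium. Colony counts would not exclude this, since the same number of bacteria can be present while killing less. We cannot say how much protection would arise that way, but the rule would call all of it caspase-dependent. The classifier could then learn bacterial protease-driven death as a positive, and the held-out day would reward the mistake. Apoptotic appearance or caspase activation would not settle it, because either can accompany death without showing what caused it.

I would go ahead with the four sterile challenges, assigning labels only where release clearly exceeds background. We should keep the S. aureus movies out of the dataset unless genetic caspase removal, such as a caspase-3/7 double knockout, reproduces the protection.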